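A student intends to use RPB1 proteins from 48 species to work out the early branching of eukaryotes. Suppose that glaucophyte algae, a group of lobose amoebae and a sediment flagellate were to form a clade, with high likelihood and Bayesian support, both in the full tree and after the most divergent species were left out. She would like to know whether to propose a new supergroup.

**1. How do data like these arise, and what can the support tell her?**

Lineages that split in quick succession acquire few substitutions recording their branching order, then go on changing at different rates. In the resulting RPB1 trees, some of the slowest sequences can form a surprising, well-supported clade that withstands long-branch removal. Her results alone would therefore not establish kinship.

One untested idea is that fast lineages attract each other and leave slow ones united by ancestral residues. Yet equally slow sequences can fall outside such a clade, and parsimony, usually the method most vulnerable to rate artifacts, can support it weakly. Derived residues shared by descent, transfer or convergence remain possible.

**2. How can she tell whether the group follows rate?**

She retains the shortest-branched representative of each lineage. For every sequence, she counts columns where it alone differs and all the others agree. She does this three times, with just one suspect present each time, since relatives obscure each other's changes. Similar counts are ties. If all three rank among the slowest, she should distrust the support, although real groups can track rate too. Otherwise, slowness becomes a less likely explanation. Neither answer reveals the cause.

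An alternative, with no demonstrated advantage, is to add 100 random sequences of average amino acid composition individually, noting where each attaches under parsimony with 20 random addition orders. She removes real sequences that attract at least 5% and repeats on three successively smaller sets. Those drawing the fewest appear least diverged, though masking applies here as well.

**3. What decides whether she proposes the supergroup?**

Evidence beyond RPB1 decides it, whatever the ranking. She looks for the group in genes where its members are not unusually slow, and for shared derived indels or intron positions. Markers confined to RPB1 leave lateral transfer open, while finding none is only a weak objection. With independent corroboration, she proposes the group, slow or not. Without it, she reports the relationship as unresolved by this gene.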